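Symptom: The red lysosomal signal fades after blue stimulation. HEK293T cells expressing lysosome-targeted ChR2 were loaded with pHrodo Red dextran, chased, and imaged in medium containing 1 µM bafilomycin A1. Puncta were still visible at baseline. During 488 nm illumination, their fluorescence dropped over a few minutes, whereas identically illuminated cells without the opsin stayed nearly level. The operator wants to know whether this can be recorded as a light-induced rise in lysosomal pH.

The medium contains bafilomycin A1, so V-ATPase is blocked and the straightforward reading holds. pHrodo dims as pH rises, and an open proton-conducting channel lets the remaining acid escape.

ChR2 gives a counterintuitive result when the pump is active. In that setting it acidifies lysosomes, possibly because cation efflux makes pumping easier, and raising pH calls for NpHR3.0 with 594 nm light. Here the pump cannot respond, so there is no reason to replace the construct or distrust the direction.

Process the recording as usual. Subtract background, divide each trace by its prestimulation fluorescence, and plot F/F0 alongside the opsin-free cells. Their nearly level signal argues against bleaching or drug-induced drift as the explanation for the drop. Keep the time in bafilomycin matched between dishes, and use the lowest laser power that produces a clear response.

Record the result as light-induced alkalinisation during V-ATPase inhibition. Report it as relative fluorescence unless the dye has been calibrated against known pH values.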